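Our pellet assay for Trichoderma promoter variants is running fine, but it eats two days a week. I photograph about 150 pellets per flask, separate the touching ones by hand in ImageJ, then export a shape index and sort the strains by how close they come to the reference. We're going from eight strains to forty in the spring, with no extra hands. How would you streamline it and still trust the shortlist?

I'd stop separating pellets by hand and let a Fiji macro measure only the isolated ones.

1. Spread each sample in a Petri dish with a few millimetres of water, using a cut pipette tip. Two sparse dishes are quicker than untangling one crowded dish. Fix the lighting and magnification, or scan several dishes together at 1200 dpi.
2. Record a macro that thresholds and runs Analyze Particles, excluding edge objects and saving outline overlays. Reject remaining doublets from those overlays, since a shape filter would also discard irregular pellets.
3. Run it on your existing eight strains and check that it recovers your manual shortlist. If large or fluffy pellets are lost disproportionately, dilute further or try Cellpose.
4. Subsample your old measurements to see whether 50 to 75 pellets give the same ranking. If so, put the saved effort into three independent flasks per strain.
5. Split the forty strains into batches, with the reference in each and replicates on different days. Rank by the distance of flask medians from that batch's reference, keeping diameter, aspect ratio and solidity separate.

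A single shape index ignores size and can hide a rounder shape if patchy hyphal outgrowth also lowers solidity. That may not happen in your strains, but check pellet edges before dropping one for low solidity alone.

Treat gaps smaller than the variation between reference flasks as ties. Finally, regrow the best eight or so, plus borderline cases, and confirm those measurements with your manual method.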